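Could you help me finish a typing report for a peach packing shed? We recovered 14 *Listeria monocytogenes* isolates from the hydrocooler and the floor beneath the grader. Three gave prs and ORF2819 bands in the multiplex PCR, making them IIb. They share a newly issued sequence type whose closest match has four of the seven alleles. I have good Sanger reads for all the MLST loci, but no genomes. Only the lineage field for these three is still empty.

Most people would enter lineage I, perhaps after rerunning the PCR. However, ORF2819 also occurs in some lineage III strains, which will give that band every time. Lineage III can be plentiful in fruit packing facilities, so your new ST deserves a proper placement.

1. Mark the three as "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)" for now. Six alleles shared with a member of an established clonal complex would normally settle the lineage, but four leaves you with a singleton.
2. Join your seven locus sequences in a fixed order and align them with the same loci from references of lineages I, II, III and IV.
3. Make a neighbor-joining tree and report the lineage your sequence clearly falls within.
4. If support is poor or individual loci disagree, sequence a genome and use core-genome MLST distances.
5. Let the tree overrule the PCR. Keep IIb in its own field, and do not translate it into a serotype.

The answer may well be lineage I, as it is for most IIb isolates. The frequency of exceptions is poorly known.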